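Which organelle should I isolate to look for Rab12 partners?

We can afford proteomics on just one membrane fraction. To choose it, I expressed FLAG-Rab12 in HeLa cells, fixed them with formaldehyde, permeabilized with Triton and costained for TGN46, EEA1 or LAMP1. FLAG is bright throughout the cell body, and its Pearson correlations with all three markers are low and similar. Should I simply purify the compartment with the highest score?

Do not choose from those scores, because they probably reflect mostly soluble protein. Overexpression fills the cytosol with Rab12, which can conceal a Golgi pool regardless of which terminus carries the tag. Your Triton arrived after that protein had been crosslinked in place. Repeat the imaging, this time draining the cytosol before any fixative touches the cells.

1. Make 1× buffer from 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Make a 5× version too, and chill both.
2. About a day after transfection, gently rinse the living cells twice in 1×.
3. Apply 40 µg/mL digitonin in 1× for 5 minutes on ice. This perforates the cholesterol-rich cell surface while leaving internal membranes mostly intact.
4. Rinse once in 1×, leave in 5× for 5 minutes, and rinse again in 1×.
5. Fix for 15 minutes in 4% paraformaldehyde, then wash with PBS.
6. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
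7. Stain for FLAG and each marker, and repeat your analysis.

Success varies between labs, and the support for this recipe is qualitative, so validate it against unextracted and untransfected coverslips. You want the haze gone, the markers normally shaped, and FLAG confined to transfected cells. If a soluble GFP control stays in the cytoplasm, use more digitonin or more time. Use less if cells lift or organelles distort. Should FLAG vanish entirely, replace the 5× soak with 1×, since salt can strip loosely attached proteins.

The Golgi is the likely candidate, but let the new images guide you. They show only what survives extraction, so a blank compartment could still carry Rab12 in a living cell.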